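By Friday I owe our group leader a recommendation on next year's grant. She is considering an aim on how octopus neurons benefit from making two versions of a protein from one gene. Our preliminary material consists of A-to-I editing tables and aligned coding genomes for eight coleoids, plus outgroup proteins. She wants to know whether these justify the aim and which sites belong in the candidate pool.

The aim rests on editability having value, so I need to test that premise. Trimming the pool to edits that create novel residues won't do it. Those may now prefer G, while an edit that recovers an old residue may supply a useful second variant.

Using all sites, I'll reconstruct editing for each lineage from other species only. Strong sites (over 10%) give recoding and synonymous counts N and S, and weak ones (under 5%) give Nw and Sw. Provided weak sites prefer A and selection removes stronger unwanted editing at least as readily, valueless editing implies at least NG = N − S × Nw/Sw sites preferring G.

With background synonymous and nonsynonymous A-to-G rates RS and RN, that predicts at least NG × RS + (N − NG) × RN substitutions. A shortfall beyond simulated sampling error would support the aim, though it couldn't pick individual candidates.

Other groups' answers are contradictory. Before recommending anything, I'll swap species and, independently, alter how ancestral editing is called. If the shortfall disappears, I'll describe the aim as exploratory.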